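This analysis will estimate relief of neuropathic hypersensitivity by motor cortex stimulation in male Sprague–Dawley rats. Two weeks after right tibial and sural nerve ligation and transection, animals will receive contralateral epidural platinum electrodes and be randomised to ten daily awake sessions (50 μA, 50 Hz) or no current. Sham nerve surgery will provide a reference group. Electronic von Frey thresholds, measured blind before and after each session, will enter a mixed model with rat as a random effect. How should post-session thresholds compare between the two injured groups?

I'll start with what separates the two injured groups. Both have the nerve lesion, the cranial surgery, the electrodes and the daily sessions, so implant effects, handling and habituation to testing should largely cancel. The electrodes lie over the left cortex, which is appropriate for the right hind paw. That leaves the current as the systematic difference.

Could the current change withdrawal without relieving hypersensitivity? I can imagine tingling or motor interference delaying a response, and that would not cancel, because the controls receive no current. But it would have to persist after stimulation stops and be strong enough to shift the withdrawal force substantially. At 50 μA delivered epidurally, stimulation is mild and likely below movement threshold, and any evoked sensation should fade promptly when it ends. Since thresholds are measured outside the sessions, I think this is an unlikely explanation for a sustained rise, whereas modulation of pain pathways can outlast the current.

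I also wonder about probing numb skin, since cutting the tibial and sural nerves denervates much of the sole. That could hide a benefit if the probe were placed there. However, peroneal and saphenous input remains, and low baseline thresholds relative to sham surgery will confirm that the test site is responsive and hypersensitive. With a consistent site, this gives me no reason to expect a bias between groups.

I therefore expect higher post-session thresholds in the injured paw of stimulated rats than in injured rats given no current, indicating reduced mechanical hypersensitivity. Relief will probably be partial, with thresholds remaining below the sham-surgery reference. In the mixed model, I would estimate the post-session group contrast, use the group by pre/post interaction for the immediate effect, and read any divergence in pre-session thresholds across days as carry-over.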